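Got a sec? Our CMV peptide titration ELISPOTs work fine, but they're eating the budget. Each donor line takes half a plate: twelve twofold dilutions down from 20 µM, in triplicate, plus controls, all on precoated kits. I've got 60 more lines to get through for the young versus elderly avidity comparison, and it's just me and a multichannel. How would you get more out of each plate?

I'd switch to nine fivefold dilutions in duplicate and fit four lines on each plate, taking you from 30 plates to 15. Twofold steps in triplicate are more than an EC50 fit needs, and donor variation will probably outweigh the precision you lose.

Start at 10 µM, which takes you to about 26 pM. Your present series stops near 10 nM, and CD8 lines against minimal CMV epitopes can still respond strongly there.

- Give each line two rows. Use columns 1 to 9 for peptide, 10 and 11 for blanks, and 12 for the positive control.
- Prepare the series at 2× in a deep-well block, carrying 200 µL into 800 µL with fresh tips each step. At 50 µL per well, that covers a plate of lines sharing a peptide, one row per transfer with a 12-channel.
- Aim for 200 to 300 spots at the plateau, since sparse wells make duplicates noisy and crowded ones distort the EC50.

Keep the low doses, because a high-avidity minority can add a tail there while barely moving the EC50. Your lines may have none, but decide now to also compare the lowest dose giving twice background and at least five extra spots, with the preceding doses positive. That endpoint also depends on background and response size, so check that blanks are comparable and any tail survives scaling to each line's maximum.

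Before switching, refit a few existing curves using alternate dilutions and only two replicates. If the EC50s stay within about twofold, run one plate of previously tested lines in the new layout to confirm that you can pool the EC50s. Shift the series down if the bottom dose is still positive. If duplicates prove too noisy, use three lines per plate, each with eight triplicate doses over the same range and eight control wells.

For further savings, there are two good options:

- Coating your own PVDF plates with the kit's antibody pair is usually much cheaper. Wet briefly with 35% ethanol, wash, and coat overnight at 4°C, typically at 10 to 15 µg/mL. Compare against a kit plate first.
- Supernatant IFN-γ ELISA is cheaper still, but its EC50s aren't interchangeable with ELISPOT's, so it only suits you if you can rerun the finished lines.

Put two young and two elderly donors on every plate, tested at the same interval after restimulation with single-use peptide aliquots, so that batch drift can't pass for an age effect.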